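Anyone studying DNA repair would assume that breaks have healed once two different damage stains disappear. But the stains report one signalling pathway, and in certain mutants both vanish with the breaks still open, perhaps because signalling is impaired.

Similarly, a deep-sea clam can seem minute at station after station. Every haul uses similar shallow or small samplers, which can miss large adults, possibly because they are buried or scarce. In both cases, further observations repeat the first one's weakness.

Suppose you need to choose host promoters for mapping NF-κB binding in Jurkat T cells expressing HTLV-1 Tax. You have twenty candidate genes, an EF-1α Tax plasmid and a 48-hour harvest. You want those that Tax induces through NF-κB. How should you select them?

Any selection by blockade presumes that the stimulus survives the block, so adding blocks is like adding stations with the same gear. If Tax disappears, unrelated genes will pass and waste your mapping effort.

In T cells, Tax can become unstable without NF-κB activity, whether you use a drug, dominant-negative IκBα or a defective mutant. Unlike the stains, these tests alter the system, so you need matched controls as well as another measurement.

1. Block with 2.5 µM ACHP, alongside vehicle.
2. Quantify Tax protein in the same cultures, since reports of depletion conflict and mRNA can look normal.
3. If it falls, titrate Tax plasmid in uninhibited cells, keeping total DNA constant.
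4. Select genes induced much less under blockade than at equal Tax protein without it.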